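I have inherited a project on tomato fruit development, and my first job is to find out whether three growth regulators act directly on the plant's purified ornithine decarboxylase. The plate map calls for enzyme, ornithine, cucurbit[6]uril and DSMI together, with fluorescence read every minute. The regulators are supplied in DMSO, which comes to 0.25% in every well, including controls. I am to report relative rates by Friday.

That 0.25% DMSO stands out, because it competes with DSMI for cucurbit[6]uril. I would keep about 1/(1 + 0.25/0.056) of my signal, under a fifth, and matched controls would be equally dim. I need about 0.005% or less at reading, a provisional limit I will check by titrating solvent into reporter. I will try aqueous stocks. Failing that, I will incubate without reporter, dilute timed samples at least 50-fold into it, and read promptly. Matched putrescine standards must remain detectable, and each regulator alone must leave the reporter bright.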